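Dear colleague,

A detector cannot tell the light you care about from whatever the specimen adds or removes at the same wavelengths. In calcium imaging through a cleared mouse skull, running can produce a flash unrelated to calcium, possibly because constricting vessels leave less blood to absorb light. Averaging more runs only sharpens that artifact. Repetition cannot remove a contribution built into the sample, which brings me to your proposal.

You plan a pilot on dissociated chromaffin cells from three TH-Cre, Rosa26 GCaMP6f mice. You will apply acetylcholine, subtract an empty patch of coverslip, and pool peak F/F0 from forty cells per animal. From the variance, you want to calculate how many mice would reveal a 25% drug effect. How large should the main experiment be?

Your variance, too, may include optics masquerading as biology. The counterpart of blood is cellular autofluorescence, although it adds light and probably shrinks ratios by inflating faint baselines. You could overestimate physiological variability and breed extra mice, while the mean still shifts with each culture's labeling.

Settle expression before sample size. TH-Cre labels unevenly despite Rosa26, and barely fluorescent cells can give about a seventh of their neighbours' F/F0 with ordinary kinetics. Plot the pilot's amplitudes against resting brightness, and read dim, normally timed responses as probable weak expression. Estimate variation between mice within brightness groups. Better still, consider piloting Sox10-Cre, which labels more uniformly, and calculate your numbers from those cultures.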